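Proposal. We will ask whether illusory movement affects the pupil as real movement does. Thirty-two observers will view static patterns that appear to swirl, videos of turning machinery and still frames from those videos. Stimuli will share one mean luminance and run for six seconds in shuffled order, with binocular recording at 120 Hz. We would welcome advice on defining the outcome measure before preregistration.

Review. The observation period is long compared with the speed of the system being probed. That gives an initial deflection time to return, or overshoot, so an outcome drawn from the later portion can miss or invert it. Brain tracing with manganese has this difficulty: some targets brighten within hours but look weak on the next day's scan, probably because the tracer leaves faster than it arrives.

In this proposal, the vulnerable signal is an early constriction to the swirling patterns. Measured after recovery, they might show only dilation, lending false support to the claim that illusory and real movement act alike.

Please do not adopt the convention of excluding one or two seconds as light reflex, because categories can part company within the first half-second. Register mean change from baseline across the full presentation, plus separate means for zero to two and two to six seconds. Compare slopes over 400–650 ms within observers, verifying that interval in a pilot. Add non-swirling versions of the patterns, matched as closely as possible in colour, contrast and spatial frequency, and describe early differences as stimulus-specific unless those controls support a perceptual account.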